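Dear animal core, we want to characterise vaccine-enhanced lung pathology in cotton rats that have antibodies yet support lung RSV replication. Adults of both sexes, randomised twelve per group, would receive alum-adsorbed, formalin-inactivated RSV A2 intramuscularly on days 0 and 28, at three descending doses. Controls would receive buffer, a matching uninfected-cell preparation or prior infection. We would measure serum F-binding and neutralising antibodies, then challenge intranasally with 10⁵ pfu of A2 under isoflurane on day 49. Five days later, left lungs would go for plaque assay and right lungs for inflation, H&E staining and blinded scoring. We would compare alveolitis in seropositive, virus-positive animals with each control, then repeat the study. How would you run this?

The main interpretive hazard with formalin-inactivated RSV is that vaccine and challenge stock can share cell and serum proteins. Animals sensitised to these may develop alveolitis that has little to do with viral antigen. Your matching uninfected-cell group addresses this, taking matching to mean the same culture, formalin and alum treatment followed by the same challenge. Buffer recipients show the pathology of primary infection, while previously infected animals show what a protective recall response looks like.

Another risk is that vaccination protects too well, leaving few animals with both antibodies and lung virus. Three descending doses give you a reasonable chance of finding that window, and measuring both binding and neutralising antibodies will identify animals that responded without gaining useful protection. Selecting seropositive, virus-positive animals does favour the less protected ones, but that is the population you set out to describe. Your conclusions will apply to those animals, rather than to all vaccine recipients.

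Timing and sampling also look reasonable. Lung virus usually peaks at around day four and should remain measurable on day five, when enhanced inflammation should be evident. Anaesthesia helps the inoculum reach the lower airways. Using the same side for each assay keeps lobe differences consistent between groups, and inflation reduces the collapse that can mimic alveolar thickening. Antibody in homogenates could lower plaque counts after harvest, but this vaccine generally induces weak neutralisation, and the effect would tend to exclude borderline animals rather than create false virus-positive ones.

I would run the study as planned, including the repeat. I am fairly confident that the controls cover the main alternative explanations, with the remaining uncertainty being which dose yields enough qualifying animals. Alveolitis exceeding that in both the buffer and uninfected-cell groups, and absent or milder after prior infection, would support RSV-specific vaccine enhancement.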